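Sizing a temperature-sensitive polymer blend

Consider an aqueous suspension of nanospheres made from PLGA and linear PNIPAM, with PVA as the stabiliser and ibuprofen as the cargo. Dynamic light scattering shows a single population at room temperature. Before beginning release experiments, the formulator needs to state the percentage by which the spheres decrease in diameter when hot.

Heating speed helps determine the answer. Uncrosslinked PNIPAM particles finish smaller when they cross their transition rapidly, and waiting in water does not erase the difference. A leisurely staircase can therefore conceal nearly all the shrinkage.

Measure at 25 °C, jump directly to 60 °C at 10 °C/min or faster, and measure again after about 30 seconds. Calculate 100 × (1 − hot diameter/cold diameter). Find the transition temperature in a separate stepped run. State the achieved rate, weighting, medium and time since heating, and read saline samples promptly because they may aggregate for hours.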